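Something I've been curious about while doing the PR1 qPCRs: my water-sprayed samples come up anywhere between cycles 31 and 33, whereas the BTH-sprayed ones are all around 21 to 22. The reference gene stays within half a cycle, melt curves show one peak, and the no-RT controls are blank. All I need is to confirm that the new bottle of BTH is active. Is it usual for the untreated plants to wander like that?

Yes, that's normal, and your BTH is active. Untreated plants express very little PR1, so small differences in handling or growing conditions move the baseline noticeably. At cycles 31 to 33 you also have few template copies per well, which adds sampling noise.

The gap of roughly ten cycles corresponds to around a thousandfold induction, far beyond the fourfold spread in your controls. With a steady reference gene, single melt peaks and blank no-RT controls, there's nothing to troubleshoot. Go ahead and use the bottle, and note today's treated Ct values as a benchmark for the next one.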